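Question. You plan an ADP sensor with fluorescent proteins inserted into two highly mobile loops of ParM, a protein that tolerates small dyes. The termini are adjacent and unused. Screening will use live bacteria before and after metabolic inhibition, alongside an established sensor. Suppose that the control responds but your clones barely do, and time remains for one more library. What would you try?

Model answer. Every clone carries two large additions in the machinery being observed. When modifications are combined, the product can behave quite unlike its parent, and gentler modifications are no guide. In yeast, adding a detection tag reportedly turns a mutation that relieves a cell-division defect into one that worsens it, by an unknown mechanism. Here the insertions probably interfere with folding or closing. Abandoning ParM would therefore be premature, and hunting for greater displacement would leave the bulk problem untouched.

I would move both fluorescent proteins to the termini. Although these hardly separate, they give more hits on ParM than the loops, probably partly because closure reorients tightly tethered fluorophores. Winning pairs follow no clear pattern, so I would screen every combination of five donors and five acceptors, circular permutants included. I would keep clones with reproducible, opposed peak changes, then vary each linker over three, five and seven residues.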